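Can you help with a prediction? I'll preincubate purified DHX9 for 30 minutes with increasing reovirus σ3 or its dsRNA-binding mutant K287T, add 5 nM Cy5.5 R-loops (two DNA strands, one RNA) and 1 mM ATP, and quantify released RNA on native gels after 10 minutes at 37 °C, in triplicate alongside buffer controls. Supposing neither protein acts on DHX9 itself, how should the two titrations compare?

Let's start with what is left for σ3 to act on. If it leaves DHX9 alone, it can change our readout mainly through the substrate or the product. Suppose we ended up wrongly calling it a helicase inhibitor. The step our buffer controls would miss is σ3 coating the R-loop and blocking access, with K287T failing to do so.

That could easily happen with an RNA duplex, but we have a DNA duplex, an RNA:DNA hybrid and a displaced DNA strand. σ3 prefers extended double-stranded RNA. A hybrid has some A-form character, but differs in groove shape and lacks 2′-hydroxyls on one strand. To suppress unwinding, σ3 would have to occupy much of our 5 nM substrate in competition with DHX9. Weak binding at the highest concentrations is possible, but substantial protection is unlikely.

Could σ3 instead capture the released RNA and shift it out of the band we count? We would need that short single strand to form a substantial duplex, which an ordinary R-loop oligonucleotide is unlikely to do. We would also probably notice shifted material or fluorescence in the wells.

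Finally, wild-type σ3 could bring along more RNA from purification than the mutant, and that RNA could distract DHX9. This would require a contaminated preparation, and nothing here points to one.

So we should expect two essentially flat, overlapping titrations, with RNA release staying near the DHX9-plus-buffer level for both proteins. Losing double-stranded RNA binding should make little difference on this substrate. If we did see a reproducible decline, a gel shift with σ3 and the R-loop alone would be a useful first check before reconsidering our assumption that σ3 leaves DHX9 untouched.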